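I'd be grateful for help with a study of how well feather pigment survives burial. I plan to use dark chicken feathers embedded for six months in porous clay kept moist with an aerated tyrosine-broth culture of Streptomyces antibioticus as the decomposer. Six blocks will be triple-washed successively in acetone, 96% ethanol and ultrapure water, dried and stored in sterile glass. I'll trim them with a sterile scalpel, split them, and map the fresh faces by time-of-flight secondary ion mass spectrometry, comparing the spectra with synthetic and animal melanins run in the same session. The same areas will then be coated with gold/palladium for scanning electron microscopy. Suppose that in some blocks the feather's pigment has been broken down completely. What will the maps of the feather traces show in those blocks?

We might expect lost pigment to mean a lost melanin signal, but that assumes the feather is the only source. Streptomyces antibioticus secretes tyrosinase, and we are giving it tyrosine and oxygen for six months. Those are the conditions for making abundant DOPA melanin, which can deposit in the clay and on the feather the bacteria colonise.

Would our preparation remove it? Polymerised melanin is largely insoluble in acetone, ethanol and water. Splitting avoids outside contamination, but the broth has soaked through the pores. Our standards won't reliably separate the sources either, because bacterial DOPA melanin gives essentially the same fragments as synthetic and animal eumelanin. Microscopy may help, although bacterial cells and spores can resemble melanosomes in size and shape.

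So the traces will most likely still map as eumelanin, possibly extending into the surrounding clay, even where the feather's own pigment is gone. We would mistake new pigment for survival. Let's run inoculated blocks with white feathers and with no feather, alongside sterile dark-feather blocks, and add this culture's melanin to the standards. Better still, we can use a tyrosinase-negative decomposer, or supply carbon-13-labelled tyrosine to mark pigment made from the broth.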